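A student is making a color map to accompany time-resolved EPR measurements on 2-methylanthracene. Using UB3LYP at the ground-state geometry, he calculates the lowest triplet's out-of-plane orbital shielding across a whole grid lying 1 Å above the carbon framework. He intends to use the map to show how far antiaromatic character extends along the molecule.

**1. How are such maps usually read, and what goes wrong?**

Every deshielded ring gets called antiaromatic. Yet UB3LYP overstates deshielding above ring centers in small acene triplets by roughly 10–30 ppm, so nonaromatic rings can qualify.

**2. Would ⟨S²⟩ near 2 validate the map?**

No, the bias persists. He should recalculate with full π-space CASSCF-GIAO and read −σzz above each center.

**3. What if that is too expensive?**

He should repeat the job with UHF-GIAO, which usually errs oppositely. Matching labels stand, whereas modest values straddling zero indicate probable nonaromaticity.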